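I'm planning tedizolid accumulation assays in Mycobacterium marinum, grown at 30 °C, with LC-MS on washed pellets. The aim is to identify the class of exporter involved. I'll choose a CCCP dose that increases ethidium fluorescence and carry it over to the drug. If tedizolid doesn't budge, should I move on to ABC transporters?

Best answer: You would be calibrating a blocker with one cargo and trusting it with another. Sensitivity needn't carry over between molecules or assays, so a process can be running even though your blocker seems to say otherwise.

For you, that could mean dropping proton-driven pumps prematurely. In M. abscessus, CCCP that raises ethidium can fail to raise linezolid, even though genetics points to a pump from a proton-driven family. The evidence is narrow and the cause unknown, so for your drug and species this is only a suspicion. Still, a flat result wouldn't single out ATP-driven exporters.

Check genetically. Pick candidates from both groups and deplete them by inducible CRISPR interference. The 18–24 hours used for M. abscessus may need extending for your slower grower. Then compare tedizolid accumulation with and without depletion, both in live cells and after an hour in 4% paraformaldehyde. Losing a pump should raise it only in live cells, whereas a gross envelope defect should show in both. Validate fixation in your species first: CCCP should raise ethidium only in live cells, and a known wall defect in both. For any hit, test whether restoring active protein lowers accumulation while an inactive version fails to.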